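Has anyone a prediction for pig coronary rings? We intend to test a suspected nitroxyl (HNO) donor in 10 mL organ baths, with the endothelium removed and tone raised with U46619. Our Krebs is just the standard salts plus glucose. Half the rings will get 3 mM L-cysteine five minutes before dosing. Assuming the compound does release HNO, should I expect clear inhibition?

Interference from endothelial mediators would be most people's first thought, but your rings are denuded. I'd ask instead whether the test travels. A scavenger's ability to reveal a fleeting species depends on the surrounding solution and tissue, so its reputation elsewhere doesn't guarantee a response in your bath.

In healthy rat mesenteric arteries, cysteine can miss even the HNO donor Angeli's salt when the Krebs, like yours, has no chelator. EDTA restores inhibition, probably by stopping copper from oxidising HNO to nitric oxide. That evidence covers one donor in one vessel type, so for pig coronaries a false negative is only a suspicion.

To check, run Angeli's salt with and without cysteine, both in your present buffer and with about 26 µM EDTA. If the problem applies, inhibition should be clear only with EDTA. Test your compound in the EDTA buffer alongside that control. Either a rightward shift or a smaller maximum would favour HNO, but overlapping curves tell you nothing unless Angeli's salt is inhibited.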